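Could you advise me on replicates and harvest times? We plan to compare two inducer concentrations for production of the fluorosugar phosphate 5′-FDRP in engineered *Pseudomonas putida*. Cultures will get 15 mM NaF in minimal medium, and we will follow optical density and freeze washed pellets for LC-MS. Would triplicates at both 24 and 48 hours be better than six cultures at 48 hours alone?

Before allocating flasks, look at the point where you split each sample and keep only one part. If the target doesn't divide as you assume, every replicate inherits the same shortfall. Marine ecologists face this when they collect microbes on a sterilising filter: the smallest cells can pass through, and filtering more bottles never restores them to the survey.

Your version of that filtrate is the liquid above the pellet. Without it, both inducer levels could read near zero at either time, and you might decide that induction makes no difference.

In *P. putida* given this much fluoride for a day or two, 5′-FDRP is found chiefly in the medium and barely in the cells. Its charge suggests otherwise, but fluoride causes membrane damage that optical density won't reveal. The product may escape that way or through an unidentified exporter.

Start with triplicates, sampled before fluoride and at about 2, 24 and 48 hours. Freeze the supernatant and wash alongside every pellet, and calibrate for concentrations below 1 µM in medium. Convert each reading to an amount using its volume and spike recovery, add the fractions, and normalise to dry weight. Then use the scatter among those totals to decide whether you need six cultures.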